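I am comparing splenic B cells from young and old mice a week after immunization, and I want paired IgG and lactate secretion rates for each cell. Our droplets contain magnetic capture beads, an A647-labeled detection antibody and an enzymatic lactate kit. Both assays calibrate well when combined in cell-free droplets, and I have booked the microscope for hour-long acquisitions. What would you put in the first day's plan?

Encapsulate live cells from each age group both with and without the kit, and compare whole-droplet A647 traces before computing secretion. Cells and kit together can destroy the fluorescence in a large, variable share of droplets. Your calibration lacks cells, and bead-to-droplet ratios may disguise the loss, so unequal fading could pass for an age effect.

Acquire frames ten minutes apart. Score each occupied droplet as 100 × (first intensity − subsequent minimum) / first intensity. Set the threshold at the median plus three standard deviations of the kit-free scores, and review droplets above it for tracking or stitching problems.

Include three supporting controls. Neighboring empties measure photobleaching, and cell-free complete mix plus lactate tests the reaction itself. About 10 mM N-acetylcysteine, as a 30-minute pretreatment and in the droplets, should suppress fading, but may disturb metabolism, so use it only for diagnosis.

State the fading fraction for each age, and treat those cells' IgG as unmeasurable. Your surviving pairs will underrepresent high lactate release. Check their secretor frequency and rates against the kit-free samples, and base the IgG age comparison on those samples if fading is frequent.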